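Carbon-13 labelling is meant to reveal what a cell is making. Feed labelled acetate to trypanosome parasites, though, and their fatty acids look unlabelled even while synthesis continues. The new molecules are probably lost in a large pool, partly scavenged from the culture medium.

Now think of a plant whose resistance gene relieves viral yellowing but barely affects leaf curling. Give it one overall disease grade, and the curling makes it look poorly protected. Each measurement includes something unchanged that masks the change.

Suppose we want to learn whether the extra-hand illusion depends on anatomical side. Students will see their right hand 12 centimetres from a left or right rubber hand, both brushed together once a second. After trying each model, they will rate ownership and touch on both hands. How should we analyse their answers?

We have two kinds of answer, and merging them would weaken any effect confined to one. Ownership is our new fat, or our yellowing. Touch is our old fat, or our curling: from the little evidence we have, it stays about as strong with a wrong-sided model when the real hand is visible. A total could make side seem unimportant even as ownership drops.

The biochemist may need another tracer, but we can simply do what the botanist should, and score separately. Name ownership as the primary outcome beforehand, word it without mentioning side, and test each student's right-minus-left difference with a paired t-test. Leave touch out of that test.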